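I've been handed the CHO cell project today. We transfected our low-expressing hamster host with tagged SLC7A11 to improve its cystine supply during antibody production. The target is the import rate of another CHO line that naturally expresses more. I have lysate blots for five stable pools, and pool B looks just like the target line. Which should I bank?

Pool B may well fall short. Transfected SLC7A11 tends to buy less uptake per unit of protein, even at modest expression, probably because it must compete for SLC3A2 to get to the surface. My blot can't tell what got there. That pattern comes from just a few tagged lines, so I need to test it in ours. I'll give unstressed pools and target cells a [14C]cystine pulse within the linear range, then compare background-corrected counts per cell. I'll include the darker-banded pools, since I expect the match among them, and bank whichever equals the target's uptake.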